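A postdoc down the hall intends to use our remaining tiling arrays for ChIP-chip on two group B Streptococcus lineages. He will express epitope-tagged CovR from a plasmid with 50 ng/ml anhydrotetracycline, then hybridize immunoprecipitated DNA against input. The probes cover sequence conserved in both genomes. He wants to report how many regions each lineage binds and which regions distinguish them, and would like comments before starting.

As designed, this could report shared regions as lineage-specific. In ChIP-seq of inducible CovR, the same low dose can leave one strain with under half the strong peaks of another, a gap that vanishes at a relaxed threshold. Arrays also apply a threshold to immunoprecipitated DNA, so he should expect the same risk.

First, and most important, he should run replicates of both lineages at 200 ng/ml as well as 50, during exponential growth in rich medium. The higher dose narrows the gap in sequencing data but can raise background in the more phosphorylated strain. He therefore needs both doses, with untagged and uninduced controls.

Second, he should save cells for a Western blot of CovR abundance and a Phos-tag gel. A 12.5% gel with 20 μg of cold, unboiled extract works, with a heated sample as the dephosphorylated control. Lower phosphorylation is a plausible cause of weak peaks, but so are less tagged protein and a poorer pull-down.

Third, he should fix one enrichment cutoff and one reproducibility rule suited to the arrays. Any region that passes in each lineage at either dose is shared.

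Fourth, he should plot enrichment region by region, with promoters and non-promoter regions in separate panels. Missing regions deserve another look at enrichment above onefold, although such common, faint signals count only as unresolved. Totals cannot stand in for activity. In group A Streptococcus, less phosphorylated CovR gives weaker peaks at virulence promoters yet more peaks overall.

Finally, he should examine gene presence, sequence and phosphorylation for every apparent difference, in either direction. Labs disagree on how phosphorylation affects binding, so he should check his own candidates by ChIP-qPCR. Whether induction restores sites favored by low phosphorylation remains open.

He should go ahead once he has enough arrays for both doses.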